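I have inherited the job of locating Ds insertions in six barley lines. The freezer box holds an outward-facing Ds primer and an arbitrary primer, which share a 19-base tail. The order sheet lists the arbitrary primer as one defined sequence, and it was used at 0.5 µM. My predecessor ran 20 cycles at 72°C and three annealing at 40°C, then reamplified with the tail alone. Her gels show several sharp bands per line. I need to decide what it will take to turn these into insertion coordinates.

My instinct is to distrust these bands until they survive nesting, because barley offers an arbitrary primer an enormous number of sites. Is that too pessimistic here?

It would be with a highly degenerate primer and so few permissive cycles. Ten random bases divide 0.5 µM among about a million variants, leaving 0.5 pM of each. The priming probability p is then presumably tiny, so junctions, which scale with p, can outnumber background, which scales with p².

But this primer is a single sequence. Every molecule can bind the same partial matches, and 40°C lets it do so readily. At good sites I have no reason to think p is small, and three cycles are enough to put tails on both ends of an unrelated fragment. I will do the ordinary nested verification.

1. I will repeat the first round with an untailed Ds primer, so that the tail marks only arbitrarily primed ends. I will include each primer alone, plus both primers on barley lacking Ds.
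2. I will design two nested Ds primers about 60 bases apart, leaving at least 30 known bases between the inner one and the element's end.
3. I will dilute every reaction about 100-fold and run roughly 25 stringent cycles with the outer nested primer and the tail primer.
4. I will dilute those products and repeat with the inner nested primer.
5. I will run the two stages side by side, keeping bands that shrink by about 60 bases and are missing from the controls.
6. I will sequence those candidates and require the remaining Ds end to lead directly into barley DNA.
7. I will map each flank and test it on the original DNA with a flank primer and a Ds primer.

Only insertions that pass that last test will get coordinates. If a flank is too repetitive to place, I will record it as unresolved.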